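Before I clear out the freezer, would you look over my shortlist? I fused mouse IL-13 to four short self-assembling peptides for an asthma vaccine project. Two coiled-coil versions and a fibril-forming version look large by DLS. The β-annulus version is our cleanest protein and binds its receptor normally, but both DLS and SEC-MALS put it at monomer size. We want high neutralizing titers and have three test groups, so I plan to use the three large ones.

Keep the β-annulus protein, including its monomeric fractions, and give it the place of one coiled coil. That also covers three peptide types. Both sizing methods report behavior in dilute buffer, and a fusion that looks monomeric there can still be substantially more immunogenic than the antigen alone. Yours passes the checks that justify exclusion, provided its yield is adequate.

For a further hint, immobilize the receptor on an SPR chip. Inject each fusion and unfused IL-13 at 200 nM for two minutes, then record fifteen minutes of dissociation. Plot the natural log of the fraction of response remaining against time, using about six repeats. A consistently shallower slope suggests avidity that sizing missed. Support for this as a predictor is slight, so keep the construct even if the slopes match.

Next, immunize with your three choices and unfused IL-13 of identical boundaries, at matched dose and adjuvant. Rank them by neutralization, and measure antibodies to both IL-13 and the scaffolds. You will then know whether size mattered for this antigen.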